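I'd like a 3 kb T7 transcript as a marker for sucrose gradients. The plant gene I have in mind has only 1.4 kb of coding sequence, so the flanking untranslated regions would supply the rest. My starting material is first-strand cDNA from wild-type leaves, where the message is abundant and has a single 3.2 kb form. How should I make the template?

Whenever neighbouring sequence is used to make up length, I ask where it comes from, because it may bring signals that nobody intended to use. In a plasmid clone, the flanks soon lead into backbone, and a pUC origin can halt about half of the T7 polymerases that enter it, probably by resembling a terminator.

That requires a plasmid origin between the promoter and the template's end. Your cDNA comes straight from leaves, and all 3 kb belong to the plant's message, so there is none to cross.

Make an ordinary PCR template. Put the T7 promoter on the forward primer, place the reverse primer to give a 3 kb transcript, and amplify with a proofreading enzyme. Then purify, transcribe, treat with DNase and run your usual denaturing gel.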